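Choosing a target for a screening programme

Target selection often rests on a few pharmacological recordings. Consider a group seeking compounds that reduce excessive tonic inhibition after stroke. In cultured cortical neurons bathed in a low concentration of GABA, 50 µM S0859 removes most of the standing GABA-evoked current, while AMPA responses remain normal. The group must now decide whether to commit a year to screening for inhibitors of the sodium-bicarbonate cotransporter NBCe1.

Before committing, remove NBCe1 genetically and ask whether the standing current falls while GABA-A conductance is preserved. Confirm the loss of transport by measuring pH recovery. This independent test is essential because 50 µM S0859 can itself silence postsynaptic GABA-A responses within minutes. It spares glutamatergic currents, so normal AMPA responses offer no reassurance. The screen could otherwise be built around the wrong protein.

Next, determine what the compound does in these neurons, since evidence for the block is narrow and its independence from transport is only presumed. Evoke currents with 30 µM isoguvacine in tetrodotoxin before, during and after exposure. Use whole-cell recording at several potentials, with known chloride and heavily buffered pH, and fit I = g(V − E_GABA). Changed anion gradients mainly move E_GABA, whereas receptor inhibition lowers g. If the blocked fraction, 1 − g_drug/g_baseline, exceeds vehicle rundown, test whether an equivalent gabazine block reproduces the original result.

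Finally, apply S0859 to the knockout. An effect that persists does not require NBCe1, although other cotransporters might contribute, and gives no grounds for an NBCe1 screen.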